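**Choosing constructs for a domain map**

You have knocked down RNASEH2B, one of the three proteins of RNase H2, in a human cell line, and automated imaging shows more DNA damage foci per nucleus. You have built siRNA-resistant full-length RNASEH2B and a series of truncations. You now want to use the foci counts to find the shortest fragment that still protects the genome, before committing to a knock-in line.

**Likely trouble:** The map depends on a full-length construct that rescues, and RNASEH2B alone may not. It must assemble with RNASEH2A and RNASEH2C. Neither was silenced, but their free pools may be too small to support the added subunit. Every fragment would then look dead, and a specific siRNA would look off-target.

**Remedy:** Establish rescue with the partners co-expressed before scoring fragments or replacing the siRNA.

1. Express RNASEH2B with and without its partners. Compare whole lysate with cleared supernatant, because a strong total band can consist of aggregated protein.
2. Plate a non-targeting control. Give knockdown cells empty vector, resistant RNASEH2B only, the two partners only, or all three subunits.
3. Use promoters that express all three in the same cells over the same period. Test the partners and the full trio without knockdown to see whether they alter foci counts.
4. With the partners supplied, find the smallest amount of RNASEH2B plasmid that returns counts to baseline. Use a fine dilution series.
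5. To learn whether protection requires cleavage, replace RNASEH2A with a catalytically inactive form.
6. Now run the truncations, retaining the partners and adjusting each to about the full-length protein level.

**Verification:** Judge every condition against both the knockdown and the non-targeting wells. If the trio works while RNASEH2B alone and the partners alone do not, the phenotype is probably specific and rescue is partner-dependent. Depleting RNASEH2A should raise foci as well.

**Before making the knock-in:** Measure the chosen fragment's solubility and the activity of its complex separately. An unstable fragment may pass while its partners are overexpressed and then fail at native levels.

**Scope:** This advice is carried over from a two-subunit enzyme in developing brain and may not apply to your cells. If RNASEH2B alone rescues fully in step 2, the endogenous partners are sufficient for the full-length protein.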